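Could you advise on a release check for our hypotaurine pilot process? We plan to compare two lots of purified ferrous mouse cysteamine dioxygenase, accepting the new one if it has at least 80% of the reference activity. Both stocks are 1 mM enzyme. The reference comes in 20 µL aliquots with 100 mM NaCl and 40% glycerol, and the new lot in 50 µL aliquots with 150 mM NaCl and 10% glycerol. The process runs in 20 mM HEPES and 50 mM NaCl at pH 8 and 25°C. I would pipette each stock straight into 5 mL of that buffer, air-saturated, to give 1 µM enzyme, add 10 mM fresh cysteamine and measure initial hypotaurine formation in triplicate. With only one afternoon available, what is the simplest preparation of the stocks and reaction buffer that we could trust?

Each reaction needs 5 mL × 1 µM/1,000 µM = 5 µL of stock, a thousandfold dilution. Triplicates take 3 × 5 = 15 µL, so one aliquot of either lot is enough.

The obvious worry is the mismatch in storage buffers. The reference contributes 40%/1,000 = 0.04% glycerol and the new lot 10%/1,000 = 0.01%. Neither should appreciably change viscosity or oxygen solubility, and glycerol is a poor competitor with a thiolate for ferrous iron. The salt difference is (150 − 100)/1,000 = 0.05 mM against a background of 50 mM, which is negligible. Desalting would remove nothing important while risking protein loss and iron loss or oxidation.

The lots could differ in their content of active ferrous enzyme, but that is part of what a release check should detect. Adding iron or ascorbate could conceal a poor lot. The viscous reference could be delivered inaccurately, although ordinary slow pipetting handles 5 µL of 40% glycerol adequately.

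Cysteamine oxidizes in air at pH 8, but it is fresh, and that reaction mainly produces cystamine rather than the hypotaurine being measured. Its addition can shift the pH of 20 mM HEPES somewhat, equally for both lots, so the comparison remains fair.

Oxygen is the limiting substrate, at about 0.25 mM in air-saturated buffer. Substantial depletion could make a weaker lot look closer to the reference, but the planned initial-rate measurement addresses this, provided it covers only the early linear portion. Both lots start at the same oxygen concentration, so oxygen saturation of the enzyme is unnecessary.

The simplest trustworthy preparation is the one proposed. Thaw the stocks on ice, mix gently and pipette 5 µL directly into air-saturated process buffer at pH 8 and 25°C, then start promptly with fresh cysteamine. No buffer exchange or matching of glycerol and salt is needed. Confidence is high that the formulation differences will not affect the decision at 80%.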